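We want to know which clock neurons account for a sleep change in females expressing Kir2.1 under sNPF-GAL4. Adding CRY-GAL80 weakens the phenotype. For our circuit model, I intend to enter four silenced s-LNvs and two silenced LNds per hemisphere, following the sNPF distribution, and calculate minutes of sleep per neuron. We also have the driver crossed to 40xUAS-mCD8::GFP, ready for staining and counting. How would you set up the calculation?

Hold off on dividing by six, and count the cells your driver labels first. In females, expect approximately zero detectable s-LNvs and LNds, even after antibody staining of that reporter. Males should average below 0.5 of each per hemisphere. sNPF-GAL4 follows only part of the peptide's pattern, so your model could credit cells it barely reaches.

Collect females with and without CRY-GAL80 near ZT20. Identify the clock neurons by Timeless and PDF, score their GFP, and check mushroom body labeling in the flies lacking GAL80 to confirm the procedure worked. This check matters because the evidence is limited to few flies of one line, and your insertion may differ.

Test CRY-GAL80 separately against a driver that reliably marks these neurons, since cells that were already dark cannot demonstrate repression.

If labeling is rare, drop the per-neuron estimate and search the nervous system for other cells that lose GFP with CRY-GAL80. They are candidates for the sleep effect. Clock neurons remain possible contributors, because undetectable expression may still supply functional Kir2.1.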